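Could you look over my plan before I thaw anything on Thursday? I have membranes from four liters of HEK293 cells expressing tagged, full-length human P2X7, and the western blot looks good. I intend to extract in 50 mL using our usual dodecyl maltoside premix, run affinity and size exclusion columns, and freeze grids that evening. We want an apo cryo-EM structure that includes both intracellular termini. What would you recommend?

Make a fresh extraction mix giving 40 mM dodecyl maltoside and 17 mM cholesteryl hemisuccinate (CHS). Your volume needs 1.02 g of detergent and 517 mg of CHS Tris salt, sonicated until dissolved. Standard premixes and the 8 mM rodent recipe supply too little sterol for human P2X7. You could get good extracellular and transmembrane density yet barely see the termini you want.

The support for 17 mM is qualitative, so classify your first data in 3D. If many particles lack cytoplasmic density although the protein is intact on a gel, revisit CHS first.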